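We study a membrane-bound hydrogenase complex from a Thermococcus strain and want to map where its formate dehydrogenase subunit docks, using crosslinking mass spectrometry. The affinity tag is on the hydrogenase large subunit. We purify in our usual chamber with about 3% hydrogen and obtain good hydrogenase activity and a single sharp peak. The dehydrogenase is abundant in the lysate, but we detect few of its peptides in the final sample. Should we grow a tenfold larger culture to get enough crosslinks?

Test the purification atmosphere before scaling up, because more cells may just give you more complex without the subunit. Conditions that protect cofactors do not necessarily hold an assembly together. E. coli formate hydrogenlyase stays active when purified under hydrogen but sheds nearly all of its formate dehydrogenase, FdhF, while purification in air keeps some attached. The evidence is limited to that enzyme and the mechanism is unsettled, so yours may behave differently.

Divide one batch of cells in two. Purify half in the chamber and half in air, matching the lysis method, buffers, detergent and columns. For each half, check whether the dehydrogenase co-elutes with the complex, confirm its identity by mass spectrometry, and divide its band intensity by that of the tagged subunit. Choose by this ratio, since hydrogenase activity and peak shape cannot tell you whether the partner is there.

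If air wins, stay in air through crosslinking and size the culture from the measured yield. Describe the contacts as those of oxygen-exposed protein, be cautious near the metal sites, and use anaerobic preparations for kinetics.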